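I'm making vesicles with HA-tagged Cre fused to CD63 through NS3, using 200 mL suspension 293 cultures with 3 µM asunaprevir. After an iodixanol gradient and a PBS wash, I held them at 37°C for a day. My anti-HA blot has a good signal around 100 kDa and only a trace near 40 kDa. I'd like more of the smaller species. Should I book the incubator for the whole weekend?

Skip the weekend incubation and grow a new batch without asunaprevir. Your upper band fits anchored Cre, and warming purified vesicles for up to 72 hours won't appreciably free it. Left active, NS3 seems to cut slowly enough that some Cre is packaged first and released inside. Collect at 48 hours, purify cold, and blot beside your present batch. Compare lower/(lower + upper) and lower-band signal per particle, then confirm that proteinase K removes the lower band only with detergent. Expect some remaining fusion, as the evidence supports improvement but no particular percentage.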